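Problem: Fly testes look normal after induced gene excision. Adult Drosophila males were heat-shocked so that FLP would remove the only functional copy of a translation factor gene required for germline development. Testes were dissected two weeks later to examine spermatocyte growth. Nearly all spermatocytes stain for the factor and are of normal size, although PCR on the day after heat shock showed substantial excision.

The deficient cells may already have come and gone. Protein can decay within days even without division, and if depleted cells die, germ cells that escaped excision dominate later samples. Stronger heat shocks may not overcome that selection.

Dissect every one to two days, starting at the final heat shock. Count spermatocytes per testis against heat-shocked controls lacking FLP, and score the fraction without the factor. Use the earliest day when most are negative and numbers remain near normal, even if some staining persists.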